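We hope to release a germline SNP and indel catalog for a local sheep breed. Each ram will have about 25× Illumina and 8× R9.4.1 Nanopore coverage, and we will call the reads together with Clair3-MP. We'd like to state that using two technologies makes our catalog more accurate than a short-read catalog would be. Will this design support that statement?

Most people would combine the reads and count the added variants, but that cannot establish accuracy. In humans at similar depths, Clair3-MP has roughly double to triple the error of Illumina-only Clair3. Results differ between labs, and in sheep this is a risk to test.

Downsample a chromosome from a sheep with independently established variants, outside training and sequenced with your chemistry, to your depths. Compare joint and best single-platform F1, separately for SNPs and indels. Make the claim only where joint calling wins, and drop it if you have no truth sample.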